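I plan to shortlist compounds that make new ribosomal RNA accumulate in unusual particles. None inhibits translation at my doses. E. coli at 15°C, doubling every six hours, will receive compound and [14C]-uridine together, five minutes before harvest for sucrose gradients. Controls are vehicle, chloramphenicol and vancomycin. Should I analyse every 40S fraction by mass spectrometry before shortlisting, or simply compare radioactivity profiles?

The usual objection is that blocking protein synthesis also disturbs assembly, but your compounds leave translation working.

You are, however, recognising a particle by how far it travels, and unrelated things can travel together and be counted as one. After about a doubling in the cold, even vancomycin, a cell-wall drug, can produce a particle near 40S, possibly through lysis. Real large-subunit precursors sediment there too.

For slowly developing damage to fool you, it needs time to develop and must register in your measurement. Your exposure lasts little more than 1% of a doubling. Moreover, only RNA made during those minutes carries label, so any remains of older ribosomes are invisible. Extra counts at 40S mean that new RNA is collecting there promptly, which is what you are screening for.

Compare the radioactivity profiles, and shortlist the compounds that reproducibly add a peak relative to vehicle.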